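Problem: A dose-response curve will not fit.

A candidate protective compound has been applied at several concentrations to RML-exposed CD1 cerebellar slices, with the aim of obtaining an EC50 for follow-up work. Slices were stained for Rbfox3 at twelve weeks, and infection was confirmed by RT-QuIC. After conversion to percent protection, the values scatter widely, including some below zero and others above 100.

The likely cause is that the neurons have not yet been lost. Percent protection is 100 × (treated − vehicle)/(mock − vehicle), where treated and vehicle slices are both infected. If vehicle and mock signals are nearly equal, this divides by noise. That is expected at twelve weeks, because wild-type slices can follow the living mouse's slow course. Prion load levels off around week 11, whereas measurable degeneration takes until about week 20.

Inspect the raw control areas. If they overlap, discard the EC50, since refitting cannot recover it.

Repeat the concentration series with most replicates on days 140 and 168, using day 168 for the main fit. Good cultures survive this long, but keep a backup batch. Allow 72 mL of dosed medium per insert, plus excess, for thrice-weekly 1 mL changes. Measure Rbfox3 and Syn1 area in three granule-layer fields per slice and average them. Fit only when vehicle slices are clearly below age-matched mocks.

These dates are provisional and specific to this system. Move them forward only if a pilot demonstrates earlier loss.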